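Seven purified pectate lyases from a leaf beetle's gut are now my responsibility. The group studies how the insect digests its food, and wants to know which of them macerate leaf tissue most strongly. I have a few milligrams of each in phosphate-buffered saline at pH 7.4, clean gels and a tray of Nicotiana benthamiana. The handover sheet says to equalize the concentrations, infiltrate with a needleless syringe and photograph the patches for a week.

If I follow the sheet, I will partly be ranking tolerance of pH 7.4. Even related lyases can peak in acid or in alkali, and one that macerates within hours at its optimum might barely yellow a leaf in saline. Phosphate also precipitates the calcium they need.

So pH curves come first. I will prepare overlapping 50 mM acetate, MES, Tris and glycine buffers from pH 3.8 to 10, containing 0.2% polygalacturonate and 0.1 mM calcium chloride. Each 190 µL gets 10 µL of desalted enzyme and is read at 235 nm against its blank. The slope per minute divided by (4.6 × path length in cm) gives me µmol/mL/min.

Next I will dialyze each protein into its best buffer, spin it and recheck concentration and activity. It goes into leaves at 0.4 mg/mL with equal calcium, beside its own dialysate and an inactivated sample. If dialysate alone hurts, I will weaken the buffer. I will score softening at five hours, then daily, and list ranks with their pH.

The evidence for this is sparse and mostly visual, so I will add shared-buffer patches to see the effect myself.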